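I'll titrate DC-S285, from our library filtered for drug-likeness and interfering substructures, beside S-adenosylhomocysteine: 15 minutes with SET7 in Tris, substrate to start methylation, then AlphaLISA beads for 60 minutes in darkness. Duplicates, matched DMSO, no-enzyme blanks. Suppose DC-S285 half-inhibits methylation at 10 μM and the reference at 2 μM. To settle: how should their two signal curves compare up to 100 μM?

I'll follow the methyl group: SET7 moves it from S-adenosylmethionine to the substrate, the marked substrate bridges two beads, and singlet oxygen crosses between them to generate light. Both inhibitors remain in the well throughout.

Could DC-S285 lower the signal after methylation, by quenching singlet oxygen, absorbing light or disrupting bead capture? No-enzyme blanks wouldn't reveal that, since they have little signal to lose. To move the midpoint appreciably, though, it would have to remove a substantial share of the light near 10 μM, before allowing for dilution by the beads. The library filtering makes that less likely, and nothing given suggests a far-red chromophore or biotin mimic. Weak interference at 100 μM would only trim an already small signal.

I also wonder whether methylation continues during the bead incubation. If it ran far enough to exhaust substrate or saturate the beads, both midpoints would drift upwards. But dilution into detection buffer normally slows or stops the enzyme, and both titrations share the same timing, so I wouldn't expect this to upset the comparison.

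I therefore expect two falling sigmoidal curves, with DC-S285 about fivefold to the right of S-adenosylhomocysteine. Assuming slopes near one and linear detection, blank-subtracted signals should be roughly 83% and 50% of the DMSO control, respectively, at 2 μM, 50% and 17% at 10 μM, and 9% and 2% at 100 μM. Both approach the no-enzyme floor, with DC-S285 still slightly above it at the top dose.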